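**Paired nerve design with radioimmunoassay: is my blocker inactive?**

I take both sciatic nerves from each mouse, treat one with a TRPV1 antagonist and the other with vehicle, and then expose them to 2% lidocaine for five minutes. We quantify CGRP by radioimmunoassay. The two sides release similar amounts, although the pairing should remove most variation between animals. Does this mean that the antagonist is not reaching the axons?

**Best answer**

You cannot tell yet, because 2% lidocaine is about 74 mM. Even 30 mM depresses normal release and triggers secretion that needs neither TRPV1 nor TRPA1, partly through intracellular calcium stores. Pairing and a different detector cannot correct that, since it happens in the nerve.

Repeat with fresh pairs at 10 mM, which is 2.71 mg/mL anhydrous lidocaine hydrochloride in calcium-containing physiological buffer at pH 7.4. Stimulate once, subtract each nerve's baseline and compare within mice. Complete TRPV1 block should then remove most of the response, around 90%.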